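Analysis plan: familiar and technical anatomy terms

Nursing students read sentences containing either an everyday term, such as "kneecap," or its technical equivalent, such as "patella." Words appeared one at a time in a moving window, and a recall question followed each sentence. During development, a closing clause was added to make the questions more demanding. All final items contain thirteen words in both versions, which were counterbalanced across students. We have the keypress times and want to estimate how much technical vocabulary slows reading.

A quick estimate would misstate the vocabulary cost if only one version carried the closing clause, because longer sentences can cut times on unchanged words by roughly a quarter. Here both versions contain thirteen words, so sentence length cannot explain a difference, and the usual comparison stands.

For the term and the following word separately, we will fit log(RT) ~ vocabulary + (1 | student) + (1 | item), with supported random slopes. Coding everyday as −0.5 and technical as +0.5, we will convert the vocabulary coefficient b to a percentage cost using 100 × (exp(b) − 1).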